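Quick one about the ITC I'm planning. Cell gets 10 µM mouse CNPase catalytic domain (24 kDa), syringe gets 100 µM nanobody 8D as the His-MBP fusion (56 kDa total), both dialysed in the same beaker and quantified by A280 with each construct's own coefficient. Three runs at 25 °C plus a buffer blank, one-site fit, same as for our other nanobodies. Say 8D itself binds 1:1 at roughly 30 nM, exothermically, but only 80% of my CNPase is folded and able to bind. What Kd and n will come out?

The main thing is which side of the experiment holds the inactive protein. A280 counts all your CNPase, so you will enter 10 µM when only 8 µM can bind. In a one-site fit, n absorbs that error in cell concentration. Kd and the enthalpy per mole of injectant depend on the syringe concentration, which should be right because you are using the fusion's own extinction coefficient. Unfolded CNPase that simply sits there changes neither.

The MBP could in principle obstruct binding or add contacts, given its size. However, it is attached at a terminus, normally through a flexible linker, and such fusions usually leave nanobody binding intact. Shifting Kd threefold would take roughly 0.65 kcal/mol of tag-specific interaction or hindrance. That is possible with an awkward epitope, but nothing here points to one, and size alone is no reason to expect it. Shared dialysis and the blank should take care of the dilution heats.

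I would also check whether the transition is too steep to fit. Your c value is 8 µM divided by 30 nM, or about 270, which is sharp but within the usable range. It would need to approach 1,000 before affinity became seriously difficult to determine. A typical titration with 100 µM in the syringe reaches a molar ratio near 2, giving you a good saturated baseline. Only a few injections will fall on the transition, so smaller injections there would help precision.

You should get a Kd of about 30 nM and n of about 0.8, with exothermic peaks falling away around a nominal fusion-to-CNPase ratio of 0.8. Let n float, since fixing it at 1 would distort the fit. If you instead enter the active concentration of 8 µM, n becomes about 1.0, with the same Kd and enthalpy.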